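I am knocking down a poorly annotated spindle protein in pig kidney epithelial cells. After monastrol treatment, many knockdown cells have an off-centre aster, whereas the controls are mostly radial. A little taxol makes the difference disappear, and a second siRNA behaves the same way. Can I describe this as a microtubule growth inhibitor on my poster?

For now, write "involved in spindle microtubule dynamics". Removing a protein that helps build microtubules can also yield off-centre asters that taxol corrects, and your second siRNA only supports specificity. To learn the direction, ice the cells for an hour, rewarm them, and follow spindle volume from time zero. Then test whether purified protein helps tubulin polymerise and survive cold. Delayed recovery after knockdown, plus more polymer with added protein, indicates a promoter, while the reverse supports an inhibitor. Evidence for this ambiguity is limited and differs between labs, so check it in your pig cells.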